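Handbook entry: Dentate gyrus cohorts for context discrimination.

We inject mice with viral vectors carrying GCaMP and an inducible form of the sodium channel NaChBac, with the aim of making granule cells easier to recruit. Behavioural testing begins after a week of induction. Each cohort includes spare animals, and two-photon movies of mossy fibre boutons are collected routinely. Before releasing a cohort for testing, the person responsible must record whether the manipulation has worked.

A sign-off based on bouton movies could pass nearly silent neurons as active. After days of channel expression, axonal and dendritic calcium can recover without spiking, probably through slow depolarisations and local compensation. The evidence comes from fly Kenyon cells, and NaChBac does excite some other neurons, so establish the direction in ours.

1. **Patch somata after the full week of induction, in vivo where possible.** Record about ten cells per group, including identically induced controls without the channel. Another time point may not represent the animals being tested.
2. **Inject a series of currents.** Start from the fly settings, holding near −60 mV and giving one-second steps from −40 to +100 pA in 10 pA increments. Extend the range until controls fire reliably, since otherwise suppression cannot show.
3. **Plot spike rate against current.** This step decides the sign-off. More spikes at equal current mean excitation, and fewer mean suppression. Count only fast, narrow events, checked by eye. List plateaus longer than 100 ms separately, because a cell can produce them while barely spiking.
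4. **Compare peak rate and input resistance.** Unchanged resistance argues against leaky recordings as the reason for lost spikes.
5. **Confirm the channel's current.** In voltage clamp, step from −100 mV to voltages up to +30 mV. Apply a 50 ms moving median to remove fast events, subtract the current in the last 100 ms, and take the inward peak in the first 100 ms. Leak can hide it, so analyse with and without low-resistance recordings. The fly cutoff of 0.8 GΩ needs resetting for mouse cells.
6. **Image cell bodies if patching fails.** Average evoked ΔF/F over every soma without thresholding, because dropping non-responders conceals suppression.

If firing is reduced, do not describe the cohort as hyperexcitable. Choose another manipulation and put it through the same steps.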